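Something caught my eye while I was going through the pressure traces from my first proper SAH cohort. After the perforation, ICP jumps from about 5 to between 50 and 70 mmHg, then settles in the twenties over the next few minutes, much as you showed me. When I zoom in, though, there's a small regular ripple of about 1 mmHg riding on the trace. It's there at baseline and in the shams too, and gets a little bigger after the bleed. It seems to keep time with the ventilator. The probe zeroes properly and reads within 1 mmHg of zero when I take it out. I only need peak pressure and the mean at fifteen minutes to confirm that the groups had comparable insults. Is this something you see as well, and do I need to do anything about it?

That ripple is normal, and you don't need to do anything about it. Each ventilator breath changes chest pressure and venous drainage from the head, which moves ICP slightly. It grows after the bleed because intracranial compliance falls, so the same volume change produces a larger pressure swing. Together with your good zero readings, it suggests the probe is responding properly.

Take the peak from a one or two second moving average, and the fifteen minute value as a mean over 30 to 60 seconds, using the same windows for every mouse. A 1 mmHg ripple won't affect your group comparison, so go ahead with the analysis.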